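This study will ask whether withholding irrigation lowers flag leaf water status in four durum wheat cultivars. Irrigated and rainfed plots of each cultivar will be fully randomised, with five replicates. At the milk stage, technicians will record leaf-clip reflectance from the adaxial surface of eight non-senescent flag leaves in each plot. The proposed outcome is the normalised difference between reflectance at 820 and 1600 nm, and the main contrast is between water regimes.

We will compare the regimes directly on the proposed index, (R820 − R1600)/(R820 + R1600), where R is reflectance. Such indices can mislead when leaf faces are mixed, because the lower face of a durum flag leaf reads wetter than the upper. Here every scan will come from the adaxial, or upper, face, and 1600 nm indices detect water regime well. No face adjustment or substitute measure is needed. We will analyse plot means with terms for regime, cultivar and their interaction, and report the irrigated-minus-rainfed difference with its confidence interval.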